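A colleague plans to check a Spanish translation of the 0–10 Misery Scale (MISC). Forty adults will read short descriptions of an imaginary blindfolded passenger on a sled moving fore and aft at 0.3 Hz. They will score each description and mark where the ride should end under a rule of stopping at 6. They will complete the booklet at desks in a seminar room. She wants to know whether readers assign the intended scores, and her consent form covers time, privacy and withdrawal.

The participants are sitting at desks, and the only passenger is imaginary. That settles whether this plan needs more physical precautions.

A stop at 6 would deserve attention if people were really riding. When adults with covered eyes undergo sustained fore-and-aft oscillation on several occasions, roughly a quarter retch or vomit at least once within 30 seconds of reporting that number. Such an experiment needs a warning in the consent form, with bags and cleaning supplies close by. Here, writing a 6 is a judgement about a paragraph. No motion is making the reader ill, so there is no margin before vomiting to protect.

She can follow the ordinary procedure for checking a translation.

1. Have an independent translator put the Spanish wording back into English, and resolve any differences in meaning.

2. Fix the intended score for each description before collecting answers. Cover the whole scale, with several examples on either side of the boundary between symptoms without nausea and the first mild nausea.

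3. Give everyone the same instructions, have them work alone, and vary the order of separate scenarios between booklets.

4. For each description, divide the number of readers choosing the intended score by the number who answered. Report that proportion with a confidence interval, and show whether errors tend to be high or low.

5. Summarise the marked stopping points in the same way, and ask readers to explain any wording that they found ambiguous.

6. Revise the troublesome phrases and check them with fresh readers.

Changing the booklet's rule to 4 or 5 would protect nobody, and would stop her from testing the boundary she cares about. An observation period or a vomiting warning would likewise serve no purpose for this reading task. I recommend approving the plan with its existing consent form and its rule of 6.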